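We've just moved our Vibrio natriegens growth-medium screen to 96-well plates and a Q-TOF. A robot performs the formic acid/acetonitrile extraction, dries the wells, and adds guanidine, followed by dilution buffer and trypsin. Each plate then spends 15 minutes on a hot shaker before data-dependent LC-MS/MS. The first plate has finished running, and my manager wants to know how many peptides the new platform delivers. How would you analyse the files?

A quick default search could report less than half of your identifiable peptides, and the Q-TOF might get the blame. Brief, hot digestion in guanidine can leave mostly long, incompletely cut products, whichever instrument measures them. With only two missed cleavages permitted, many never enter the candidate list.

Begin with the raw precursors, because search results conceal this loss. Convert every fragmented ion using M = z × (m/z − 1.0073) and plot the distribution. A large population above 3,000 Da points to unfinished digestion, even if the average charge is only about 3+.

Make five missed cleavages your working setting, accept peptides to about 6,000 Da, and open up the length and charge ranges. On several representative wells, vary only the cleavage limit from two through five at 1% FDR, going further while identifications grow. Verify that the gains carry additional uncut sites and clearly outscore decoys. Process the whole plate at the lowest limit close to the plateau.

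The gain on your shaker and instrument is uncertain until you make that comparison. If it is large, report the higher count and work on more complete digestion for later plates.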